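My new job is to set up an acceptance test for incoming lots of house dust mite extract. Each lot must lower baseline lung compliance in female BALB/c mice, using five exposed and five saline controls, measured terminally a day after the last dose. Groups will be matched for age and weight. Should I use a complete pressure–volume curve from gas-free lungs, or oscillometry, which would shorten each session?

Body size affects compliance, but the matching takes care of that.

I'm more concerned about basing a pass or fail on one small portion of a response. If the effect barely shows in that portion, active and inactive materials get the same score. Oscillometry looks only at small excursions around a set pressure, so a potent lot could resemble saline, and I'd reject good extract.

The known sizes decide it. Mite exposure takes about 3% off oscillometric compliance and 6% off partial-loop compliance, but about 35% off the full-range value, probably because degassed lungs all start equally empty. Five per group is enough only for the last.

So I'll specify the complete curve. Under deep anesthesia, each mouse gets about five minutes of pure oxygen and five of occlusion, then a slow ramp to 40 cmH₂O and deflation to −10. I'll check for leaks and leftover gas, and fit the deflation slope at 3–7 cmH₂O for every lot. No lot will be failed because oscillometry looks normal.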